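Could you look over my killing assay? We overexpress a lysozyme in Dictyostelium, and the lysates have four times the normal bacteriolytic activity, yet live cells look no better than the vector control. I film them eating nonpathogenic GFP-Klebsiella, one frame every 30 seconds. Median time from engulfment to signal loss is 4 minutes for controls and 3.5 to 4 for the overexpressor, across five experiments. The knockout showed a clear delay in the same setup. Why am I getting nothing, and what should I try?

Your control is probably already near the assay's speed limit: your possible improvement is only one frame. The knockout shows that the enzyme is needed, but normal amounts may be enough.

I would try these in order:

1. Harvest denser cultures, which can destroy Klebsiella severalfold more slowly. This may vary by strain, so test controls at 0.7, 2, 3.5 and 5 million cells/ml. Fix the lowest density giving a median of 15 to 20 minutes with normal movement and feeding. Match both lines closely, since a denser control can fake an advantage. Any gain may apply only to dense cultures.
2. Give the enzyme more work. Pilot a tougher target, such as a capsulated Klebsiella your containment allows. Check that your lysates attack it.
3. Compare overexpressor and vector in a kil1 or kil2 knockout, where extra lysozyme has room to help.
4. Measure a later step. GFP loss partly reflects acid quenching, so follow breakdown of bacteria carrying the more acid-tolerant mCherry, and confirm killing by colony counts.
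5. Check delivery. Lysate activity includes enzyme that never reaches phagosomes, so immunostain a few minutes after uptake. If it is stuck in the ER, move or remove any tag.

The quickest test is denser cultures, with the knockout alongside. Compare whole survival curves, including bacteria that never go dark, and check your existing movies for a shorter slow tail first. If delivery is normal and slower conditions reveal nothing, conclude that this lysozyme is not rate limiting.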